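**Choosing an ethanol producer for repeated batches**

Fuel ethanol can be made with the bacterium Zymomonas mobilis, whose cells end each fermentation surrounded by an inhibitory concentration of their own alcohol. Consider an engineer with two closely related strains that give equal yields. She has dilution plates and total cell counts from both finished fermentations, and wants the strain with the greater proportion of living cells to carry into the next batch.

Survivors of product stress do not all restart together, and one strain may lag well behind its relative while having many more of them. A single early reading mistakes this delay for death.

The engineer should therefore tally new colonies daily, keeping the plates moist, until both totals have held steady for two days. She should allow at least five days, a rough figure from E. coli that her own tallies must confirm. She then compares plateau CFU/mL divided by total cells/mL, treating recovery time as a separate property.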